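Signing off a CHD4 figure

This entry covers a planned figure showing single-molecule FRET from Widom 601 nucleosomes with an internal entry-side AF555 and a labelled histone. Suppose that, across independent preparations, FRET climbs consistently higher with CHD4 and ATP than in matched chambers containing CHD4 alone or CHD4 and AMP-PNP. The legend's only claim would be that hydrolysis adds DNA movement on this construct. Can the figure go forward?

1. Identify what supports the claim. Trouble arises when a climb or a reset is itself offered as proof of motor activity, since CHD4 binding produces both on these nucleosomes. Here the support is the additional climb over two matched controls, which already accounts for binding.
2. Plot all three conditions on one scale, with the variation between preparations. The size of these effects differs from lab to lab, so the right check is against your own control chambers, as here.
3. State the difference between ATP and each control. That excess is the part due to hydrolysis, and its reproducibility justifies the usual reading.
4. Keep the words "on this construct". An entry dye can make sliding less complete, and a gel comparison would be needed to claim normal efficiency. The legend makes no such claim, and infers neither reversal nor distance from resets.
5. Approve the figure with its legend as written, because the comparison supports exactly what it says.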